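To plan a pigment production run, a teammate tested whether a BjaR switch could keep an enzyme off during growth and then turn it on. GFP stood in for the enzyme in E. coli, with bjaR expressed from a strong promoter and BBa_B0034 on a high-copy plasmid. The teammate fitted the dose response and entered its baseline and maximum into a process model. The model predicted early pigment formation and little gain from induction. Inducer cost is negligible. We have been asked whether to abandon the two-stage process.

Do not abandon it on these inputs. The model treats baseline and maximum as fixed properties of the switch, yet both depend on how much BjaR is made. This construct probably makes a vast excess, which can drive expression during the growth stage and weaken it during production. Reducing translation a hundredfold or more could improve both inputs together. Retune the switch before deciding.

1. Measure uninduced GFP with bjaR disabled. Loss of the signal implicates the activator. A remaining signal calls for work on the output promoter or upstream readthrough instead.

2. If BjaR is responsible, give it BBa_B0033, rated at about 1% of the current ribosome-binding site. Build another version that also has an inefficient non-canonical start codon. Retain the original for comparison, and use the same strong GFP translation in all three.

3. Collect complete dose responses and fit background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h). Here b is the off level, a is the maximum, c is the dose, EC50 is the half-maximal dose and h is the Hill coefficient. Leak may fall by up to roughly tenfold at the first step, while the maximum may rise a few times.

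4. Pick the greatest S(c)/b at the process dose. The first penalty is a larger EC50, so require c ≥ EC50 × 19^(1/h) for 95% of the response. Go no weaker once that dose becomes impractical or the ratio stops growing.

5. Verify that b can be resolved from autofluorescence, or the model will receive an exaggerated range. If a start-codon variant wins, try reproducing it with a weaker ribosome-binding site to confirm that expression level is responsible.

6. Rerun the model with the new parameters, and test the chosen switch with the real enzyme. The expected gains rest on reporter evidence from one strain, so actual pigment formation before and after induction should settle the decision.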